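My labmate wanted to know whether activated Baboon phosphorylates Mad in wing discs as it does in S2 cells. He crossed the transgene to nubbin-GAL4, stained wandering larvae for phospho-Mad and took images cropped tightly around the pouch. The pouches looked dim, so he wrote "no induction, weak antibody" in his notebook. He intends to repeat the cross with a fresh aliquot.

Reimage the whole discs before replacing the antibody. If endogenous staining survives outside the mapped nubbin domain, the dim pouch may be real suppression.

The notebook entry assumes that Baboon can only add signal. However, the image shows what remains of Thickveins signaling plus whatever Baboon produces directly. Excess Baboon probably reduces the first by tying up Punt, their shared type II receptor, while its preferred substrate, dSmad2, keeps the second small. Unstimulated S2 cells have too little baseline to reveal such a loss.

The most useful next cross is activated Baboon plus Punt. Stain it beside Baboon alone, Punt alone, driver alone and Thickveins knockdown. Restored or excessive signal in the combination, without ectopic signal from Punt alone, would favor titration. That remains an inference, since Punt could also strengthen Baboon itself.

To answer the original question, knock down dSmad2 with and without Baboon, then check whether any gained signal survives Thickveins knockdown. Examine Baboon mutants before claiming that the receptor normally restrains BMP signaling.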